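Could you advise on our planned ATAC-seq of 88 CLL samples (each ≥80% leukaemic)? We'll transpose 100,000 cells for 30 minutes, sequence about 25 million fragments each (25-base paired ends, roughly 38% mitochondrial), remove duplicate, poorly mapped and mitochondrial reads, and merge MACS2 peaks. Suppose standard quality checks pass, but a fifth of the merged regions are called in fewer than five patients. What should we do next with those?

Keep those regions, count reads in them across all 88 samples, and analyse them as candidates for accessibility that differs between patients.

Rare calls could reflect thin sequencing if each library missed most of its open sites. However, removing mitochondrial reads leaves about 15.5 million fragments, and roughly 10 to 13 million should survive the other filters. In libraries that pass quality checks, that is enough to find the bulk of strong and moderate peaks. Weak sites will drift across the calling threshold, but the counts capture these even where no peak was called, so there is no need to resequence. A tail of uncommon regions is expected when you merge this many samples from a heterogeneous disease.

After normalizing, rank the regions by how far the positive patients stand above the rest. This separates sites that are really restricted to a few people from those that are weakly open in everyone. Then annotate the restricted sites with nearby genes and motifs, and see whether those patients share an IGHV subtype or genetic lesion.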